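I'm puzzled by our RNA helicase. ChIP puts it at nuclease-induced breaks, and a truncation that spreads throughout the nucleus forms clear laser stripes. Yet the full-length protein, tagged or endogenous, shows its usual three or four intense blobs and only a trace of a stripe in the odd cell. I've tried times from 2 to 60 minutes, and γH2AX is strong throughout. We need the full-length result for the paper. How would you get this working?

I'd try releasing the protein from the blobs. They're probably nucleoli, which dominate the image and may leave little protein free to reach breaks. That would fit both the ChIP and the truncation.

Add 40 nM actinomycin D for 1 hour before irradiation to preferentially inhibit RNA polymerase I. This works for EXOSC10 in HeLa, but your helicase needs a pilot. In unirradiated cells, find the lowest dose that releases it and check background γH2AX. High doses also inhibit polymerase II and can impair recruitment.

Meanwhile, reimage your existing slides by confocal at three to ten times the exposure, letting the blobs saturate while the nucleoplasm stays in range. Measure the γH2AX track against adjacent nucleoplasm, excluding the blobs and their halos, and check bleed-through with a γH2AX-only sample. In new experiments, draw the line well clear of them.

If the nucleoplasm is well exposed but flat, unbound protein may be masking the stripe. Extract for 3 minutes in CSK with 0.5% Triton before fixing, at the time when the truncation peaks. Try this with and without 0.3 mg/ml RNase A at room temperature, since RNase can clear nucleolar signal but may also remove the stripe.

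Failing that, bleach one blob and watch recovery, as slow exchange would support sequestration. A localization mutant could test that, while full-length ChIP plus γH2AX proximity ligation would support recruitment in your manuscript.

For the figure, show pretreated and drug-free cells, since release may change stripe intensity and kinetics. Show short and long exposures together, state where the blobs are saturated, and confirm that knockdown removes the endogenous stripe.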